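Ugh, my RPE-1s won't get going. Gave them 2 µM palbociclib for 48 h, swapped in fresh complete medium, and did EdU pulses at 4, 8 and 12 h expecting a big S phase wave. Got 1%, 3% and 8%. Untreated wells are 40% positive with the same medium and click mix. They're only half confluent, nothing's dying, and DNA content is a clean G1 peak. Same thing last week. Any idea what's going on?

My best bet is that the arrest is too deep. For RPE-1, 2 µM for 48 hours is a lot: they keep growing while blocked, and oversized cells induce p21 and re-enter late or never. Your untreated wells clear the medium and EdU chemistry, and half confluence makes contact inhibition unlikely.

Residual drug is the other likely contributor, especially if you only swapped the medium. Palbociclib accumulates in lysosomes and leaks back out, and a small fraction of 2 µM is enough to hold these cells in G1. The creep up to 8% could fit either cause.

I'd fix both on the next run:

1. Seed at 15 to 20% confluence and treat with 150 to 200 nM for 24 hours.
2. Wash three times with warm complete medium, then change it again an hour later.
3. Pulse EdU at 0, 4, 8, 12 and 16 hours. Expect almost none at zero, with entry starting around 4 to 6 hours and a large S phase fraction by 8 to 12.

To separate the causes on the same plate, add wells given 2 µM for 48 hours, released with either your usual swap or the full washes. Leave 1 µM EdU on these for 24 hours so you catch late entrants. If washing rescues them, it was mostly carryover. If they stay largely negative and are big and p21-bright, it's the arrest itself. If even the swapped wells label well, the wave was just later than your last pulse.

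Include 100, 250 and 500 nM wells if you have room, and keep the lowest dose that gives under about 5% EdU at release. Should the gentler block still release poorly, try 24 to 48 hours of serum starvation, or contact inhibition followed by sparse replating, though both give a later, broader wave. I wouldn't use the stragglers from your current protocol, since cells escaping a long arrest tend to have replication stress.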